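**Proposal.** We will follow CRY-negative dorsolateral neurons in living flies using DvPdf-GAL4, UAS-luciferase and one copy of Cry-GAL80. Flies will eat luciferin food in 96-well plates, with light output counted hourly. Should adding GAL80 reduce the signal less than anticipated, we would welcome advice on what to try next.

**Review.** A pooled reading cannot show which cells an intervention reached, and those it misses keep contributing. In transfection, for comparison, many cells expressing one of three premixed plasmids lack expression of another, for reasons unknown. Here, unrepressed CRY neurons would keep glowing, and you would underestimate their share of the original signal.

A modest drop is plausible. With this driver, single-copy Cry-GAL80 removes the fifth small ventrolateral neuron and the CRY-positive dorsolateral neuron, while the four PDF-positive small ventrolateral neurons escape despite containing CRY. Next, image GFP with PDF and CRY staining, beside siblings without GAL80. Then add Pdf-GAL80, which blocks this driver in PDF neurons. A second Cry-GAL80 copy might also work. Image either new genotype before resuming recordings.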